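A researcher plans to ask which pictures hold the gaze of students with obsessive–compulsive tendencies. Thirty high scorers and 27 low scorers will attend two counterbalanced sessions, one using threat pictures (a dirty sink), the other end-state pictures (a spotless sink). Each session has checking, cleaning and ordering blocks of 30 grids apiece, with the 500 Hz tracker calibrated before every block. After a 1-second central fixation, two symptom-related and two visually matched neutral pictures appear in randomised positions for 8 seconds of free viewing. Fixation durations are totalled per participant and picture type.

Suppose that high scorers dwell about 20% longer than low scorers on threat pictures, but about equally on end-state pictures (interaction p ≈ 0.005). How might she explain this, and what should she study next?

Let's sit in the student's chair. We fixate for a second, four pictures appear, and we wander among them for eight seconds. Any one trial is erratic, so could the totals be mostly noise? We see 90 grids per session, giving 12 minutes of viewing, and averaging shrinks independent trial noise roughly ninefold. Whatever remains tends to obscure group differences and is already reflected in the interaction test.

By the third block we are tiring, and by the second session the task is familiar. Could that produce the pattern? It would have to separate the groups for threat pictures only. With session order counterbalanced, positions randomised and calibration repeated, that is unlikely, and habituation would more probably weaken the effect. Each new dirty sink can still provoke concern while our gaze is being recorded, whereas a spotless one leaves nothing to resolve.

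So we can reasonably explain the result as sustained attention to threat in high scorers, perhaps through difficulty disengaging, with no evidence of extra attraction to the desired end state. Next, we would use a task requiring a look away from the picture to separate impaired disengagement from voluntary inspection, test whether the bias follows each person's symptom type, and extend it to diagnosed patients with an anxious comparison group.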